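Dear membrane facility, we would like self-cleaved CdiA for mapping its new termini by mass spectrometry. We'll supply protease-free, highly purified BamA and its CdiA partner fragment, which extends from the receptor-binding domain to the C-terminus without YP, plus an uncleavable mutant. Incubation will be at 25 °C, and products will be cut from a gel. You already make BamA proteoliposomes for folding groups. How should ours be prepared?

Stray proteolysis is the usual concern in mapping ends, but your protease-free stocks take care of that.

We'd hesitate instead over reusing a preparation developed for customers who want something else from the same protein. Each activity has its own requirements, and meeting one set can leave another wholly unmet.

Folding groups need BamA to catalyse insertion. You need it as an anchor for a protein that probably inserts itself. The E. coli polar extract that serves them gives no detectable cleavage of your fragment, so you'd have no product band to excise.

Since folding performance doesn't predict CdiA activity, we'll use DMPC, the most effective of the few lipids known to work, all saturated C10 to C14 PCs. We'll combine 0.8 mg with 200 µl of 10 µM BamA, dilute out the detergent, pellet and resuspend. Incubate 2.5 µM BamA with 1 µM CdiA for four hours, and expect over 70% conversion. We'll also send empty liposomes, which give only around a tenth, so you can confirm that most of your product depends on the receptor. Your mutant should remain intact.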